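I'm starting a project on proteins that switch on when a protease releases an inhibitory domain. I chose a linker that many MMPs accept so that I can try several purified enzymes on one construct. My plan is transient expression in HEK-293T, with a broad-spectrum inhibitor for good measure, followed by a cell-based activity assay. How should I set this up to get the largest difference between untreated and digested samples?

Your choice of cells is likely to matter most. HEK-293T supplies its own MMP-2, -11, -15, -16 and -17, so the untreated sample may already be almost fully on. Marimastat reduces this activation but leaves a remainder, and you shouldn't assume GM6001 does better.

Begin by comparing your construct with one carrying a 3C protease linker of the same length. Activity in both implicates the mask, whereas activity in yours alone points to the host.

In the latter case, obtain a line with all five genes disrupted, or spend several weeks or more making one. Deliver Cas9 and three guides per gene by electroporation, isolate single cells, and sequence each locus. Choose a clone that makes unmasked protein as well as its parent does. Use knockout cells for the activity assay too, since cutting can happen there.

This approach rests on little evidence, and not every lab sees the same thing. Test it by correcting signals for expression and computing (undigested − mock)/(unmasked − mock). You want the 3C value, with roughly full activity after digestion.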